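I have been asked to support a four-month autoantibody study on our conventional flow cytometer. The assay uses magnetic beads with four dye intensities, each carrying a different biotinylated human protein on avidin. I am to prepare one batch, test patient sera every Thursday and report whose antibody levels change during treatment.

A hasty report could credit treatment for changes caused by refrigerated beads aging. Captured proteins can drift in opposite directions on any reader, defeating a shared correction. I'll therefore freeze one-Thursday aliquots at −80°C right after blocking, shielded from light in ordinary storage buffer, and thaw each only once. These beads need verifying, so after 24 hours I'll compare frozen and refrigerated portions by triplicate positive-serum titration, expecting matching curves and CVs under about 10%. Failures get coupled fresh. Long-term evidence is thin, so I'll also chart each antigen's control signal every run.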